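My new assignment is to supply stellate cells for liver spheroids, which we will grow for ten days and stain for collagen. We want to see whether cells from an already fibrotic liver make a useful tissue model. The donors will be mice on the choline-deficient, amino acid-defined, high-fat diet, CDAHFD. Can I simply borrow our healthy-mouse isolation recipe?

Borrowing it unchanged could ruin the spheroids. Antibiotic-free CDAHFD isolations consistently contain bacteria despite technique that suffices for chow mice. That is known from just one facility, and the source is unsettled, but I should prepare for it here.

After a plain EGTA perfusion, I need penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) in each remaining buffer, also for any chow comparators. This only reduces contamination, so sterile handling, inspection before seeding and daily checks stay. I will supplement the buffers starting with donor one.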